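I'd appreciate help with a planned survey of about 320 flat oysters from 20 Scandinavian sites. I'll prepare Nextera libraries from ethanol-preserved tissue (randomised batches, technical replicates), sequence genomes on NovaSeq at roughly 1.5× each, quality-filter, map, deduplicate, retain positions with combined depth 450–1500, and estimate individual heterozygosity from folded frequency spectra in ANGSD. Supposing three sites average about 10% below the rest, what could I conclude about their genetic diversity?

Let's follow an oyster from tube to estimate. Ethanol preserves DNA, but wet tissue dilutes it, and storage history affects degradation. Nextera turns degraded or scarce DNA into short inserts, and carried-over mucus can inhibit library preparation. Trimming, mapping and deduplication then remove more from poorer samples. Because oysters from one site share a handling history, usable depth can differ by site. Randomised batches won't remove that, and technical replicates can reproduce it.

Does depth matter enough? At 1.5×, only about 44% of positions have two or more reads, and two reads reveal both alleles only half the time. ANGSD's likelihoods account for that sampling in principle, but separating rare heterozygotes from errors then depends heavily on accurate base qualities, which NovaSeq reports in coarse bins. If heterozygosity is roughly 0.5%, our whole effect is five positions per ten thousand. Depth-dependent bias between, say, 1× and 2× samples could readily be that large, with its direction depending on error calibration and filtering.

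Next comes the depth window. We expect a combined depth of 320 × 1.5 = 480, and less if 1.5× is the raw yield. Keeping 450–1500 therefore discards much ordinary single-copy sequence while admitting collapsed two- and three-copy regions. Differences between those copies look like heterozygosity, and their detection also depends on depth.

We could not yet conclude that those three sites are less diverse, because a 10% deficit could come from coverage alone. We should recentre the window on the observed single-copy depth peak, exclude likely paralogues, and plot individual heterozygosity against usable depth and insert size. Then we should downsample to equal depth and re-estimate, ideally also sequencing several oysters from low and typical sites to 15–20×. A deficit that survives would support modestly lower heterozygosity, with runs of homozygosity helping to show whether recent inbreeding explains it.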